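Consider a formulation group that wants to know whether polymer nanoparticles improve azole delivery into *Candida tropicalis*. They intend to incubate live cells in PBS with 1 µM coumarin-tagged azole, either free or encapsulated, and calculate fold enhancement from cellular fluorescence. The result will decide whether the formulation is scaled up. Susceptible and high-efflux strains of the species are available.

Fold enhancement is meaningful only against a working free-probe baseline. In *C. albicans*, this dose leaves susceptible cells dark in PBS, even with glucose, but labels them in YPAD. If *C. tropicalis* behaves similarly, buffer could exaggerate the particles' benefit.

First give growing susceptible and high-efflux cells 1 µM free probe for two hours in PBS, PBS with 2% glucose, and YPAD. Image at fixed settings beside unstained cells. Choose a medium that labels the susceptible strain and separates the pair, preferably YPAD, and base the scale-up decision on comparing formulations there.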